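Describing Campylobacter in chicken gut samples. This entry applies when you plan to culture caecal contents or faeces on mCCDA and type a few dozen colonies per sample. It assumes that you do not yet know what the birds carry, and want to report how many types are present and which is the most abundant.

1. Deep-sequence the porA short variable region from uncultured material. Picks often miss abundant types, and the only one picked, which perhaps grows better on agar, can be just a fifth of direct reads.
2. Plate another portion, keep any isolates needed, then sequence all the growth together. Plates hold types that picking overlooks.
3. Record identical picks as one type detected among that many colonies. They demonstrate neither dominance nor single-type colonisation.
4. Because whole-plate proportions can depart substantially from direct ones, report composition from the uncultured material.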